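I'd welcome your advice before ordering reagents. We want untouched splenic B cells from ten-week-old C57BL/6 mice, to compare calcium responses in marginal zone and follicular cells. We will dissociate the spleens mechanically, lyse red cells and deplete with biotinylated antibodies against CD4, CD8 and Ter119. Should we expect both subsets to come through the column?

You are trusting a marker to stay off the cells you want, and such trust can fail outside the setting where it was earned. O4, for example, ordinarily identifies the myelin-forming lineage, yet also appears on rat fat stromal cells that have been only partly reprogrammed.

For your depletion to go wrong that way, a wanted subset would have to carry the antigen. In rats one does: most splenic marginal zone B cells have surface CD4, nearly half as much as T cells, so anti-CD4 should strip out many of them while follicular cells pass.

Your spleens come from mice, whose marginal zone B cells are CD4-negative, as are their follicular cells. Expect both subsets in the flow-through. Keep anti-CD4 in the cocktail, run the column as usual, and go on to your calcium measurements.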